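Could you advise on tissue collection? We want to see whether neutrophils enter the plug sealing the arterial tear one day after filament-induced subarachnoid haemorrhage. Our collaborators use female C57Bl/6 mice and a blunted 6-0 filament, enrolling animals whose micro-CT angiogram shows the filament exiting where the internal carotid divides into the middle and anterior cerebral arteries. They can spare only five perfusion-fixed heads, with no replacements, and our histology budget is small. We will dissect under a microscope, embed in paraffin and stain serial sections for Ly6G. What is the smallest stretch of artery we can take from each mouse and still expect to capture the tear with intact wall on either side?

The length needed is the sum of the tear, the uncertainty in its position and the wall lost in processing. A 6-0 filament is roughly 0.1 mm across, somewhat more if blunting has enlarged the tip, and the artery is about 0.15 to 0.2 mm wide. Allowing for a blunt tip splitting the wall lengthwise, a reasonable estimate for the tear is 0.1 to 0.5 mm.

Position could be the largest term, since a filament advanced blindly can perforate well away from its target. Here, however, enrolment requires an angiogram showing it exiting at the bifurcation, so there is no reason to collect the whole circle of Willis. Allowing 0.2 mm for imaging error and 0.3 mm for half a long tear places the damage within about 0.5 mm of the branch point. It could extend into any of the three limbs, so each needs a margin.

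Cutting 1 mm from the branch point leaves about 0.5 mm of intact wall. Paraffin processing may shrink this by a fifth, but tear and margin shrink together, and 0.4 mm still spans dozens of cells. Cutting at 0.5 mm could leave no margin. Longer limbs add little cost only if they lie in the section plane, and offer little further protection.

Handling matters more than extra length. At one day the plug is continuous with the surrounding clot, so stripping the artery clean could pull out the very material to be examined. A thin backing of brain supports both and allows flat embedding. A vessel and plug some 0.3 to 0.5 mm deep then yield 60 to 100 sections at 5 µm, which fit on roughly ten slides per mouse.

Take one Y-shaped piece about 2 mm across, centred on the perforated bifurcation, with 1 mm each of internal carotid, middle cerebral and anterior cerebral artery. Leave the clot and a thin layer of underlying brain attached, and embed it flat. Given the angiographic confirmation, this is very likely to capture the tear with intact wall on either side.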